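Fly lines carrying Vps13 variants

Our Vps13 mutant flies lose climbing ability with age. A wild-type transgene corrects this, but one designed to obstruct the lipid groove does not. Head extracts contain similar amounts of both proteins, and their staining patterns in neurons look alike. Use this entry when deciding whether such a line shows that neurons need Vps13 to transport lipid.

1. Verify that the exact variant still tethers membranes, since a lost tether could also prevent rescue and staining cannot show capture of a second membrane. Unless relevant measurements exist, compare purified variant and wild type for fluorescent liposome capture by bead-bound membranes. Titrate to avoid saturation, and omit protein to measure background. The precedent is just one unquantified in vitro observation on ATG2A mutants, so Vps13 may differ.

2. Assay transfer with matched lipids, vesicle sizes and partners, because these influence the rate. Label donors with 2% each of NBD and rhodamine lipids, and divide NBD fluorescence by its post-detergent value. Poor tethering lowers this signal too.

3. For bead readings, correct for bound donor using (NBD − bleed-through) / rhodamine. Divide by the same ratio without protein, and read values above one as dequenching.

4. Attribute the climbing defect to transport only when transfer is lost and tethering is preserved. Otherwise, report that the residues matter beyond targeting and that either activity could be responsible. Scoring more flies cannot separate them.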